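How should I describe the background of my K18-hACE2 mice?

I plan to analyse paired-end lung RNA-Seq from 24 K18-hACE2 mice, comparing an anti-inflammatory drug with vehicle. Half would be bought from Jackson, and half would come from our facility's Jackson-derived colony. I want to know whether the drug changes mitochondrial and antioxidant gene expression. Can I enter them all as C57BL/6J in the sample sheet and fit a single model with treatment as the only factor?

Establish each animal's Nnt genotype first. C57BL/6J lacks part of this mitochondrial redox gene, including exon 9, but Jackson-derived K18-hACE2 mice can carry the intact allele, and a whole cohort can express that exon. If you fill in the sheet from the strain name, you could misclassify every mouse and credit the drug with a background difference. Include the purchased animals, since nobody has established how often they carry it.

Your reads give you a cheap way to check.

1. Get the sequences of exons 2 and 9 from a full-length Nnt transcript. Exon 2 survives the deletion, so it shows whether the gene is being sampled.
2. Search each mouse's reads for exact 31-base matches to each exon, using BBDuk or a similar tool. Count a pair once if either mate matches.
3. Clear support for both exons indicates an intact allele. Plenty of exon 2 with no exon 9 indicates homozygous deletion.
4. Before accepting a zero, multiply that mouse's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, and halve it to allow for a heterozygote. The result should comfortably exceed five. If it doesn't, or you have no carriers to supply the ratio, settle that mouse by PCR.
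5. Wherever exon 9 appears, confirm the allele and its zygosity in DNA, particularly if the reads are few enough to be contamination. Use a PCR that distinguishes both alleles, with known deleted and intact controls.

Then tabulate genotype against source and treatment. Keep source in view even if the genotypes agree, because other background loci can differ.

If every mouse has the same genotype, report it and fit the model without an Nnt term. If genotype varies independently of treatment and source, add it as a covariate. If it tracks either one, report that comparison as confounded.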